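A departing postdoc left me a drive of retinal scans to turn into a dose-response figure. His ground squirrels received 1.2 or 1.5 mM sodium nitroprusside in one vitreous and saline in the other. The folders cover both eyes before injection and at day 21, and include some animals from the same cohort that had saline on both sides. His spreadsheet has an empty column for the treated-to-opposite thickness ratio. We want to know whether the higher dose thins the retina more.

Both concentrations are high enough that the opposite eye may have degenerated too. His ratio could therefore make a squirrel with severe bilateral damage look unaffected. I will replace it with 1 − day 21 thickness/baseline thickness for every eye. At each dose, I will subtract the saline-only animals' mean loss from the nitroprusside eyes' mean loss, using one value per animal. How often the other eye suffers is poorly established, so I will repeat that calculation for the opposite eyes and have their lesions counted by someone masked to treatment.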